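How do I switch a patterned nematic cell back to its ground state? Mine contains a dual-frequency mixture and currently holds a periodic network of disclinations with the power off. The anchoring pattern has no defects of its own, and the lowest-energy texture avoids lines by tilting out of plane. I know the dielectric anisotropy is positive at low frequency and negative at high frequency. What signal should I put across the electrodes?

Use a falling frequency sweep followed by a hold. It is tempting to go straight to low frequency, since that pulls the director vertical. However, reorienting the bulk need not remove the network's structure, so some of it may come back at zero field. Turning up the amplitude is no dependable fix.

Find the crossover at your working temperature, either from dielectric data or from where the field's aligning effect reverses. Begin above it at moderate voltage and sweep through it at fixed amplitude, allowing tens of seconds. With a crossover around 1.7 kHz, for instance, use 8 Vrms from 5 kHz to 1 kHz. Although the anisotropy vanishes at crossover, driving near it stirs up strong director fluctuations, and these break up the lines. Remain below crossover until the sample is largely upright and clear of lines, then cut the drive.

Support for this comes from qualitative microscopy, and failure rates are unknown. Try it repeatedly on your own cell, looking for leftover grid after relaxation. Remove the polarizers too, since they can conceal lines in fine patterns.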